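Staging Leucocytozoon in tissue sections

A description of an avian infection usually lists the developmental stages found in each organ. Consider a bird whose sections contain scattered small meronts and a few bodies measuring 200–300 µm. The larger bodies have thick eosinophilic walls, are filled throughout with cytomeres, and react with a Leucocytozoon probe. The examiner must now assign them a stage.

Most examiners first compare size and wall thickness with an atlas and conclude that these are megalomeronts. However, ordinary meronts, each usually under 50 µm, can pack a blood vessel and produce the same appearance. The probe identifies only the parasite, and a collagen stain can color either a capsule or a vessel.

The useful question is whether the wall is vascular. Stain an adjacent section for alpha-smooth muscle actin, using normal vessels as controls, and look for labeled muscle or pericytes around the body. Then seek a flat to cuboidal lining, erythrocytes within an unbroken wall, and branches joining nearby capillaries. Several features must agree across sections, since capsules can contain actin-positive myofibroblasts and ruptured megalomeronts can admit blood.

Diagnose an intravascular meront cluster when staining and anatomy agree. Diagnose a megalomeront when further levels reveal one enlarged host cell with a central body, its greatly enlarged nucleus. Otherwise, leave the stage undetermined. These criteria rest on little material, and their accuracy is unknown.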